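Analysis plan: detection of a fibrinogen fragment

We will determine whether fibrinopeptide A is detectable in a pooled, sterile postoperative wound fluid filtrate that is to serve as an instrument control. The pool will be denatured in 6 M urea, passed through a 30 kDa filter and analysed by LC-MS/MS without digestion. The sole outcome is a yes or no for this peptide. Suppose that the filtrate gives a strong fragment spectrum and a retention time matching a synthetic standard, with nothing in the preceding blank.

We will accept that result as a positive detection and perform no further extraction.

Preparation in urea alone matters when a conclusion rests on how many peptides are found, or on a failure to find one. Acute wound fluid handled this way produces fewer bands and identifications than it does with 0.05% RapiGest or 0.1% trifluoroacetic acid in the mixture. A sparse profile would therefore need re-extraction before the fluid could be described as containing few peptides.

Our outcome concerns one peptide, and in the case considered it has been confidently identified. Other peptides may have been missed, but recovering them could not reverse that identification, regardless of why they were missed.

The analysis will follow the usual steps. We will confirm that the precursor mass falls within the preset tolerance, annotate the fragment ions, document the retention time match and record the blank as evidence against carryover. The standard will be injected after the sample. With these criteria met, we will report fibrinopeptide A as detectable in the filtrate and close the analysis.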